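Dear student,

Seeing how few genes SOAPdenovo-Trans assembles from lightly trimmed RNA reads, a hasty reader would blame shallow sequencing. Yet rival programs do well on those reads, and this one improves with stricter trimming, probably because leftover errors trouble it more.

Likewise, a fly strain can seem to age quickly in sealed wells changed weekly, yet survive better with more frequent changes. Condensation probably kills it, while a more tolerant strain lives normally. Both times, an apparently neutral routine handicaps one contender. That brings me to your plan.

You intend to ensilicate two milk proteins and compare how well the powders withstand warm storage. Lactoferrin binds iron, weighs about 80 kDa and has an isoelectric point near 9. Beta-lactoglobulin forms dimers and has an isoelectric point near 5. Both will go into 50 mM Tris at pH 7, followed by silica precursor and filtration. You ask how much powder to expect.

Your routine is the Tris, and the protein likely to suffer, as the sensitive assembler and strain do, is beta-lactoglobulin. Basic proteins suit this buffer, and successful capture gives roughly 3 mg of powder per milligram. Acidic ones can give essentially none, probably because they draw in negatively charged silica poorly. You might judge it unpreservable before ever warming it.

Try 50 mM glycine at pH 7.4, without Tris or additives. It can capture mildly acidic proteins almost entirely, but experience is slight and yours is more acidic still. So first run 1 mL trials at 1 mg/mL in glycine, Tris, and Tris with 20 mM calcium chloride, watching the glycine's pH. Don't be tempted by magnesium, whose precipitate can leave most protein in the liquid. Spin after an hour, assay the supernatant and wash, and make your powder in the condition that loses least.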